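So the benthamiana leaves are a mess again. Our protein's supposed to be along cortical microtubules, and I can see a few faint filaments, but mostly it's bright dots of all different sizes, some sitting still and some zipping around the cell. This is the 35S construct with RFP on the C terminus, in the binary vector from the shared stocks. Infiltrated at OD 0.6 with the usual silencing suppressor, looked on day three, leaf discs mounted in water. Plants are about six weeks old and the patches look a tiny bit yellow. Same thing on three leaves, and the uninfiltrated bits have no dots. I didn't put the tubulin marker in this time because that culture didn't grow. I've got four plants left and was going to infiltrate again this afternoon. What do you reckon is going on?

Most likely you're overexpressing it and the excess is aggregating. The faint filaments are probably the real localization, while 35S, a suppressor and three days at OD 0.6 would explain both the assorted dots and the yellowing. The fast ones are probably just riding the actin-driven cytoplasmic streaming.

This afternoon, infiltrate patches at OD 0.05, 0.1 and 0.3, each with and without suppressor, keeping one at your old conditions. Use the youngest fully expanded leaves on two plants and save the other two. Look at about 36 to 48 hours, choosing the dimmest cells and focusing just under the outer epidermal wall. Image discs straight after cutting, without squashing them, since damage disrupts microtubules. If filaments take over as expression falls, you have your answer.

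The next suspect is the tag, so check which RFP is in that shared vector. DsRed is tetrameric, and even TagRFP and mCherry can make some fusions clump. The C-terminal position could also interfere with binding. If dots persist in dim cells, try monomeric GFP at each end, ideally under UBQ10 or an inducible promoter. Add a free RFP patch today if someone has a culture ready, though a clean result won't clear the fusion itself.

Some dots could also be fusion protein on its way to degradation, since RFP stays fluorescent in acidic compartments. Vacuolar signal and a free RFP band on a blot would point that way, and lower expression should help there too. Small, uniform dots that survive both low expression and a tag swap may be real, and deserve a comparison with Golgi and endosome markers.

Don't wait for the tubulin marker. Treat a few discs with 10 to 20 µM oryzalin for an hour or so alongside a DMSO control, and the filaments should disappear or fragment if they're microtubules. Meanwhile, restreak the marker from the glycerol stock, checking the antibiotics, and use it on the last two plants at your best OD.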